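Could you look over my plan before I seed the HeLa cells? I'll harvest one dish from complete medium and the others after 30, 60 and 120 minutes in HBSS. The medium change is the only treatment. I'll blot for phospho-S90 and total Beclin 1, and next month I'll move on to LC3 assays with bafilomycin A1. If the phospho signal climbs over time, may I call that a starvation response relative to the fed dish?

Yes, your fed dish is the right reference. A fed sample becomes misleading when it has received bafilomycin, since the usual 100 nM for 3 hours induces S90 phosphorylation in HeLa cells without any starvation. Your dishes will undergo only a medium change, so that concern doesn't touch this experiment.

Divide phospho-S90 by total Beclin 1 at each time point and plot the values alongside the fed one. Expect a minimal fed signal, a band within 30 minutes and a rise over 2 hours. Go ahead as planned, and report that rise as the starvation response.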